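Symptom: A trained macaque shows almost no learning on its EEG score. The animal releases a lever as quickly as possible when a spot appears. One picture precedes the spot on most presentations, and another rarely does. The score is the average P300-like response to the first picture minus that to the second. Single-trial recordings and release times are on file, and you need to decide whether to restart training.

Likely cause: The animal may know the pictures but seldom prepare. In humans, the enhancement appears to accompany trials on which the cue is used, so averaging in unprepared trials can shrink it to nothing.

Before retraining, run both checks on correct releases, within each animal and training phase. Use an amplitude window that ends before the spot appears.

1. Pair each weak-predictor trial with an unused strong-predictor trial whose release time is within 5 ms, taking the nearest in the session. Average the strong-minus-weak amplitudes. Repeat at 10 and 15 ms, checking pair counts and leftover speed differences.
2. For the strong predictor alone, pair trials from the fastest and slowest thirds, and average the fast-minus-slow amplitudes.

Compare both with the original score, using confidence intervals. An enhancement on fast trials that is missing at matched speed points to cue use. One that survives every tolerance supports cue sensitivity beyond speed.

Remedy: Base retraining on a separate choice test between the pictures. Human results differ between labs, so verify the pattern in your own animals.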